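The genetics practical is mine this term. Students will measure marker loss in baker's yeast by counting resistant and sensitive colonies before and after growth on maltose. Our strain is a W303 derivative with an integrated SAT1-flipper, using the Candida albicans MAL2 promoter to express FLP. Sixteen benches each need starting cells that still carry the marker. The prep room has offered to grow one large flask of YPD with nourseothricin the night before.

I should ask for plates instead. This cassette lets S. cerevisiae grow on nourseothricin agar, but growth in broth with the drug is poor, and the flask might not supply the class. An unselected flask could spoil the starting measurement, because the promoter is partly active on glucose and marker loss would get a head start.

Five days ahead, I will streak our strain and its parent on YPD with 10 or 75 µg/mL nourseothricin at 28–30 °C. Once colonies appear, I will take a dose that suppresses the parent and prepare a 2 × 2 cm selective patch for each bench, plus spares. Those need one to two days. Students can scrape up cells, sample them for the baseline, and inoculate drug-free YP-maltose directly.

They should still measure starting retention by plating equal volumes and dividing colonies on selective agar by colonies on plain YPD. I cannot promise that it will be complete.

How badly the broth performs has not been quantified, and one patch per bench is my estimate, so I will rehearse the preparation once.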